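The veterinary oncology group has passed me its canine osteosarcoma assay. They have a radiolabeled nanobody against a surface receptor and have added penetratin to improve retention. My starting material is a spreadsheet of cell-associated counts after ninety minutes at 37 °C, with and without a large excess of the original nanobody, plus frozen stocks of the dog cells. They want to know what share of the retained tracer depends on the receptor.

My first instinct is to subtract blocked from total and divide by total. Yet that assigns every displaced count to the receptor. The original nanobody might also loosen the conjugate's nonspecific hold on cells, inflating the share, while incomplete blocking would shrink it. I cannot even write "at least."

So I need receptor-free dog cells, ideally a knockout of this line, and I must block those as well. Merely measuring their total binding would not tell me how much is displaceable.

I will treat both lines identically, strip surface activity with cold acid, and normalize each pool to input and cell amount. Calling the loss on blocking P for positive cells and K for negative cells, I want (P − K) divided by total positive-cell binding. All four measurements contribute uncertainty.

I will include the penetratin-free tracer to confirm clean blocking. If the positive line retains more conjugate after blocking, I will titrate blocker on both and flag the share as approximate.

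This reasoning comes from very little evidence and is unvalidated. I should verify that my negative cells really lack receptor, since traces could contribute to K.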